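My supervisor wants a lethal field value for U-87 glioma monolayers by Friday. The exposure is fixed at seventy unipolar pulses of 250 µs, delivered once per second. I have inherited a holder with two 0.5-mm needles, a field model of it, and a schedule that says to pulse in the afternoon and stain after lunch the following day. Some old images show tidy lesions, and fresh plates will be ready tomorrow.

Above all, I must swap in a fatter cathode before pulsing anything. At 250 µs, the thin one could become sheathed in bubbles, leaving the model wrong at both needles in ways I cannot correct. I will try 1.2 mm, keeping the 0.5-mm anode, with centers 2.2 mm apart.

The schedule has to change too. A day of detachment and repopulation could leave a tidy but shrunken lesion, and losing a fifth of the radius would add about a quarter to my estimate. Propidium goes in at three hours.

I will pulse in 25 mM HEPES medium, then take r from the anode center to the border, perpendicular to the anode–cathode line. After rebuilding the model with the new holder and true fill depth, I can read the field per volt at r, 5 µm up, and scale it by my voltage.

The gas remedy has only qualitative support, and findings elsewhere conflict. I will watch for fizzing at full voltage, check heating, and see whether a lower voltage reproduces the threshold. Extra wells stained through 24 hours will show whether these cells need longer to die.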